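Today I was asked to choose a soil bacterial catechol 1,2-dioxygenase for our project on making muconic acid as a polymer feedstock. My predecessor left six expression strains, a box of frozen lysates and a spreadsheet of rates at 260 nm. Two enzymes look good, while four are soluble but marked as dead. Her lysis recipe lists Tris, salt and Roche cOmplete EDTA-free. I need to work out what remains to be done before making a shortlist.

I should retest the candidates in fresh lysate made without the protease inhibitor before rejecting any. That product can take away more than nine tenths of a yeast catechol dioxygenase's activity. I do not know whether this extends from that one enzyme to our bacterial ones, but the spreadsheet could be ranking tolerance of the buffer. The two good performers cannot vouch for the rest, since sensitivity may vary between species.

The frozen box will not settle this. Freezing can itself inactivate the enzyme, and I cannot assume that desalting undoes inhibition.

I will regrow the strains and lyse each pellet cold at pH 7.5 in two portions, one with inhibitor and one without. I will read both promptly at 260 nm and subtract the empty-vector rate. Then I will spike some clean lysate with inhibitor, copying her dose and timing. Any enzyme that works when clean and fades when spiked goes back into consideration. Only those that stay inactive will need work on iron loading, tags or substrate preference.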